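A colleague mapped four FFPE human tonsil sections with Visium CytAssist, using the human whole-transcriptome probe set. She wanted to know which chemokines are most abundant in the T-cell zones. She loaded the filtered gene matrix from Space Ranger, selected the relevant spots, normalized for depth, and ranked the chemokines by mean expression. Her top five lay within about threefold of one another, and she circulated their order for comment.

The ranking needs a probe-level check before anyone relies on it. Like single-cell Flex, this spatial assay targets most genes with about three ligated probe pairs and adds their counts. Such probes can differ more than a hundredfold, leaving one to provide almost the entire signal. A chemokine detected by one effective probe could read about threefold below an equally abundant chemokine detected by three. That is as large as the whole spread of her top five.

I suggest the following revision.

1. Load the raw probe-by-barcode matrix and retain spots under tissue, which take the place of called cells here. The gene matrix cannot reveal the imbalance.
2. Pool the four sections and find each probe's mean across spots, counting zeros.
3. Calculate r = probe mean / largest probe mean within the gene. Examine these values for the top chemokines, since unequal numbers of effective probes are the main concern.
4. Remove probes with r under 0.2. This is a rule of thumb, so plot r and repeat at 0.1 and 0.3. Ratios mean little for chemokines that are scarcely detected.
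5. Count the survivors and apply one list to all sections, so that filtering creates no batch differences.
6. For each spot and gene, sum the surviving probes and divide by how many survived. Normalize afterward. Dividing by all designed probes would leave the bias in place.
7. Map the dominant probes onto the histology to look for off-target signal. Map the removed ones too, in case they mark a small niche.

She should present both rankings and treat any positions that swap as unresolved. Filtering and averaging has not been shown to give more accurate values, and it does not yield absolute abundance. Her original sums remain suitable for integer-count models and usually for following one chemokine between zones.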